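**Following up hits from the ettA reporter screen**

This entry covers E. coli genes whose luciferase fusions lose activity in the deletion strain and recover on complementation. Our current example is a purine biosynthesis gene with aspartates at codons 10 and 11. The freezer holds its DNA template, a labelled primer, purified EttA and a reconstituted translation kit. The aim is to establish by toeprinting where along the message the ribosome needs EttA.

1. Include an EttA-EQ2 reaction beside those with buffer and active EttA, starting at 5 µM protein. Acidic peptides can destabilise ribosomes, so a simple plus/minus comparison may show nothing. This ATPase-deficient mutant stays bound and can hold them at the site.
2. Repeat all three reactions with the aspartates changed to asparagine. EQ2 itself inhibits translation, so a band counts only if this change removes it under the same treatment.
3. Add retapamulin lanes, ribosome-free lanes and ladders to identify initiation, background stops and positions.
4. Expect an EQ2 start-codon band. Enough ribosomes can still elongate, but titrate down if no other band appears.
5. Count back 15–16 nucleotides to find the P site. A specific band seen with EQ2 but not buffer suggests an unstable complex, whereas a buffer band cleared by EttA indicates a rescued stable stall.
6. Verify with reporter point mutations, because the approach rests on few templates and position does not identify the causal residue. Claiming drop-off requires separate evidence, such as released peptidyl-tRNA.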